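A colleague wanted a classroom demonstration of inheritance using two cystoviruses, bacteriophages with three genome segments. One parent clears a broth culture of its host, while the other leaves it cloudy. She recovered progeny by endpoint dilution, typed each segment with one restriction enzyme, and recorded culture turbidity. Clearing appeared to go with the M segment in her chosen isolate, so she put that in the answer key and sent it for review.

The answer key is ahead of the evidence. An endpoint culture can have several founders, and its digest may look clean even when ordinary sequencing would show both versions of a segment. Unnoticed mutations could also affect clearing. She should sequence every segment of the tested lysate and both parents, examining the chromatograms for paired parental alleles and new substitutions. She should then pick fresh plaques and repeat both typing and turbidity readings, adding an isolate from a separate cross to check for founder effects. The answer stands if clearing consistently accompanies M.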